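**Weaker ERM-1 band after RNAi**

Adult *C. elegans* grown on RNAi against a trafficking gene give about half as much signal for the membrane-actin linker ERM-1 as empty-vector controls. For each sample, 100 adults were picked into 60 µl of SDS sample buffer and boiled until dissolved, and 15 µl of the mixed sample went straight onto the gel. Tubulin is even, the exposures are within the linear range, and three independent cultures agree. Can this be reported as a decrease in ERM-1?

**Likely cause:** The treated worms contain less ERM-1.

**What to consider:** A membrane-associated protein can appear to decline when worms are homogenized without detergent and spun to remove debris. Even a gentle spin pellets membranes and their bound proteins, and a treatment can change the share that is thrown away. In that situation, you would need to blot uncleared lysate and a volume-matched pellet before claiming a loss.

These worms, however, were dissolved in SDS and loaded whole. Nothing was discarded, so each lane already represents the total, wherever the protein sat in the animal. There is no need for a pellet analysis.

**Action:** Quantify the blots as usual.

1. Subtract local background from each band.
2. Divide the ERM-1 signal by the tubulin signal in the same lane.
3. Divide each RNAi value by its matched control.
4. Report the three ratios with their mean and spread.

Describe the result as reduced total ERM-1. If you want to know the cause, it is now reasonable to examine transcript levels or protein turnover.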